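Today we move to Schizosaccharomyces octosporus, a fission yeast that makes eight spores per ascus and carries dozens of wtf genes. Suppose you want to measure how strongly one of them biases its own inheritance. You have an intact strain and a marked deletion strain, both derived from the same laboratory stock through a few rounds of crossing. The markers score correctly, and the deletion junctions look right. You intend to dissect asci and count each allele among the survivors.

Before you pick up the needle, sequence the driver's closest relatives in both parents. A shared pedigree does not make those genes identical. During routine crossing, gene conversion can give a paralog enough of the driver's sequence to rescue spores that should die. Your count then slides toward fifty percent while every marker looks fine. The direct laboratory evidence is slim and comes from S. pombe, so treat this as something to check.

Choose candidates by protein similarity to the poison. Start with antidote-only genes, those lacking the short poison transcript or its start codon, and keep near matches on your list. Put primers in unique flanking DNA and read each whole gene, including the target. Short reads can land on the wrong copy, so with this many relatives, consider long-read genome sequencing.

Now compare each allele with its reference, its counterpart in the other parent, and the driver. Watch the last exon, repeat counts and C-terminal residues. If something looks converted, switch to a verified stock or delete it from both parents. Then cross with and without it, because resemblance alone cannot prove suppression.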